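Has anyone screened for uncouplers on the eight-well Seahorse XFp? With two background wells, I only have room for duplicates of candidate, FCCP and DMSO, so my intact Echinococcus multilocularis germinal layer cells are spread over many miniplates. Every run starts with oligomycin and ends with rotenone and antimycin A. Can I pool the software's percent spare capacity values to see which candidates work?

Pool a different number: **(oxygen consumption after candidate − consumption just before)/consumption just before**, calculated per well and compared with that miniplate's controls.

The software subtracts the rotenone/antimycin reading as non-mitochondrial. These cells can be insensitive to both inhibitors despite responding to uncouplers, leaving a near-zero denominator and meaningless percentages. Just one laboratory has reported this, so spend a miniplate on inhibitors versus vehicle, with stocks proven on mammalian cells. Subtract only if you see a clear lower plateau.

Count a candidate as a hit when TMRE also shows reduced membrane potential.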